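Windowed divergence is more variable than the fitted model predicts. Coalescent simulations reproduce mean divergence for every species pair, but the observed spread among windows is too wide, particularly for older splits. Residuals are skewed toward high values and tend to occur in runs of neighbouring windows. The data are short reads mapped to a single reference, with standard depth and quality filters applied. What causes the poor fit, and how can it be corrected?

The likeliest cause is regional variation in mutation rate, assuming the simulations use a single rate. The variance this adds grows with the square of split time, whereas ancestral coalescent variance does not grow with it. Rates are also similar in neighbouring windows, explaining the runs. Give each simulated region a gamma or lognormal rate multiplier with mean one, shared across species, and estimate its variance and spatial scale from independent divergence data.

Next is mismapping, particularly of duplications that are collapsed or absent in the reference. These produce clusters of high divergence, worsen with distance from the reference and often pass standard filters. Mask repeats and poorly mappable sequence, and remove windows with excess heterozygosity or mean depth above about 1.5 times the sample median. Check that divergence is divided by sites callable in both species, including invariant ones.

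Third, the simulated genealogies may be too uniform. Means alone cannot separate split time from ancestral population size, so too small an ancestor can fit the mean while understating the spread. Uniform or excessive recombination also narrows it. Refit using the variance as well as the mean, with a realistic recombination map. This should matter proportionally more for young splits, so it fits your pattern less well.

To separate these, first compare depth, heterozygosity and allele balance in the top 5% of residuals with the remaining windows. Abnormal values indicate mapping trouble. Then correlate the cleaned residuals with divergence in a species pair sharing no branches with the focal pair, ideally from aligned assemblies. The same windows running high supports rate variation, especially if dividing by that independent divergence removes much of the excess. Clean peaks confined to pairs with the same ancestral node suggest genealogy.

Validate the revised model on withheld chromosomes, checking variance, skew and autocorrelation. If it still fits poorly, use an empirical null from windows matched for GC and recombination, with block bootstrap intervals using blocks longer than the runs.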